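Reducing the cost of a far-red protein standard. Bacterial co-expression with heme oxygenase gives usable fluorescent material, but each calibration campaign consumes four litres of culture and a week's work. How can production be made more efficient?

The biggest saving is probably to make one large batch and freeze it for several campaigns. Flash-freeze single-use aliquots at 1 mg/mL or more with 10% glycerol, store them dark at −80 °C, and check a thawed aliquot against the original absorbance and fluorescence.

Before scaling up, compare the ratio of far-red absorbance to A280 with the published value, because even a bright prep can be mostly apoprotein. If it is low, incubate lysate or purified protein with up to a tenfold molar excess of biliverdin, remove the free pigment and remeasure. If that works well, expressing apoprotein and loading it afterwards may be simpler than co-expression.

To improve loading in cells, try your usual inducer concentration and one tenfold lower, since strong induction probably outruns biliverdin supply. Also compare 50 mL cultures in Terrific Broth and autoinduction medium at 18 to 20 °C, with and without 0.5 mM 5-aminolevulinic acid to boost heme supply. Choose by both recovered fluorescence per litre and the absorbance ratio, as apoprotein skews a standard quantified by total protein. Denser, better-loaded cultures could bring four litres down to one, and a single affinity step plus desalting is usually enough for a standard.

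You can also cut consumption with smaller volumes, low-binding tubes and 0.1% BSA in the diluent. For routine instrument checks, use a spectrally similar dye cross-calibrated against the protein, saving the protein for measurements that need its exact spectrum or brightness.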